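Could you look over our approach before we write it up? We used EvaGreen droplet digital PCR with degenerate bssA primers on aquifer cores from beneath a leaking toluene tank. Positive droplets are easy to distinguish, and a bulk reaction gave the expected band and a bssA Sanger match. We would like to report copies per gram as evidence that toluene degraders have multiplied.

Treat those counts as potentially inflated. EvaGreen, like SYBR, detects any double-stranded product, so droplets containing unrelated amplicons can score positive. Your band and Sanger match can conceal many individually rare products of similar length.

Run uncontaminated cores from the site, and deep-sequence products from high, low and clean samples using the same primer mixture. Identify the reads against a general nucleotide database. As a sensitivity check, multiply each count by its target reads divided by total quality-filtered reads. If that fraction is low, or the excess over clean cores disappears, redesign the primers around confirmed local sequences.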